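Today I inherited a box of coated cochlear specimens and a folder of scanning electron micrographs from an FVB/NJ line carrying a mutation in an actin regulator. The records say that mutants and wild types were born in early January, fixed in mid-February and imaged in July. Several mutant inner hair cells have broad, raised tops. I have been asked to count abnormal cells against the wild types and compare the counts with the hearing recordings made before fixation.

Broad tops in this strain make me check ages. From around four months, ordinary FVB/NJ inner hair cells can have expanded cuticular plates with a little knob, despite good hearing. With mice that old, I would need equally old controls and sections through the doubtful plates before trusting a damage count.

January to mid-February makes these animals about six weeks old, in both groups. The July date only tells me how long the specimens waited. Healthy plates should be regular at six weeks, so I can do the straightforward comparison I was asked for.

I'll pick fields with matching cochlear position and tilt, take my normal range from the wild types, and hide the file names. For each cell I'll note area, any protrusion and bundle condition. Each mouse gets two fractions, abnormal plates over cells examined and abnormal bundles over cells examined. I'll plot both against the loss of brainstem response amplitude at the relevant frequency. If raised tops are more common in the mutants, I'll report that as a phenotype.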